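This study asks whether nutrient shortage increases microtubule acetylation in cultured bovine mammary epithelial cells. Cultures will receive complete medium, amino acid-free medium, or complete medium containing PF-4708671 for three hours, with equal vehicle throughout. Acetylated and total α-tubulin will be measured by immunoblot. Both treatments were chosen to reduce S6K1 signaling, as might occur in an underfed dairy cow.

The treatments will not be pooled. Both suppress S6K1 activity, but starvation lowers Thr389 phosphorylation while PF-4708671 raises it, possibly depleting the form that supports acetylation. Only amino acid withdrawal will therefore represent shortage. Each arm's acetylated-to-total tubulin ratio will be divided by the complete-medium ratio. We provisionally expect values above one for starvation and below one for drug. Phospho-S6 will verify inhibition, and phospho-Thr389 will distinguish the two states, each normalized to its total protein. Because the drug prediction rests on one human cancer line, tests will be two-sided.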